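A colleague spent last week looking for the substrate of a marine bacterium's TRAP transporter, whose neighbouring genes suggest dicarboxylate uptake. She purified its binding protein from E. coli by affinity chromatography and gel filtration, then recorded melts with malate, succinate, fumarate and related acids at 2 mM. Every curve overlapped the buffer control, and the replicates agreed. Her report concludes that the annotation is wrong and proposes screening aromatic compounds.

A routinely purified binding protein can give no thermal shift with its real ligand, yet gain about 10 °C from that ligand once thoroughly dialysed. The likely cause is a metabolite retained from the host, and E. coli makes all three acids named here. Her conclusion is therefore premature. Replicates from one preparation would share the problem.

She might answer that, at equilibrium, a millimolar excess should stabilise even loaded protein. That is the prediction, but binding can stay hidden nonetheless.

She should dialyse against four successive, strongly stirred buffer changes, since rebinding slows removal, and then repeat her acid plate with 20–40 µM protein. Failing a response, she should denature in 6 M guanidine hydrochloride, refold over two dialyses, filter, check for a cooperative transition and retest. Shifts of roughly 2 °C or more merit titration calorimetry. Aromatics become reasonable if the stripped protein still ignores the acids.

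This explanation rests on limited, indirect evidence, and mass spectrometry could show whether her original sample carries anything.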